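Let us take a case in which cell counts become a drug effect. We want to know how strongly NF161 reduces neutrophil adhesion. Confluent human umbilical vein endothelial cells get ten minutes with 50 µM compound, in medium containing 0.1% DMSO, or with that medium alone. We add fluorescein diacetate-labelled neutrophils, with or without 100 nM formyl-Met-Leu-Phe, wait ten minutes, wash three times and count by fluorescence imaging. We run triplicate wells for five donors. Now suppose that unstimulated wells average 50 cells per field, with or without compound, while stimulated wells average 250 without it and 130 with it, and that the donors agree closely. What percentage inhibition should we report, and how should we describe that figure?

The counts contain two components: basal adhesion and the extra adhesion induced by the peptide. Stimulation adds 200 cells per field without compound and 80 with it. Subtracting the same baseline from both is justified because unstimulated wells gave 50 under either treatment.

One possible distortion is that DMSO itself affects neutrophil adhesion. Here, however, both arms receive medium containing 0.1% DMSO, so a solvent effect is shared. It would fail to cancel only if the solvent interacted appreciably with the compound's action, which is unlikely at this low concentration over about twenty minutes.

Another possibility is that the compound changes detection, by quenching fluorescein or promoting dye loss, or that it loosens the endothelium during washing. Counting cells is fairly insensitive to moderate dimming, and explaining the result this way would require nearly half the adherent cells to disappear from view. A general loss of that size should also lower the unstimulated count from 50 to about 26, and no fall occurred.

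The remaining issue concerns attribution. No wash is described between pretreatment and neutrophil addition, so both cell types encounter the compound. This leaves the arithmetic intact, but the effect cannot be assigned to the endothelium merely because it was treated first. A rapid response to this peptide mainly reflects neutrophil integrin activation, making an action on neutrophils entirely plausible.

The figure to report is 100 × (1 − 80/200), or 60% inhibition of formyl-Met-Leu-Phe-induced neutrophil adhesion to endothelial cells at 50 µM NF161, after subtraction of basal adhesion and relative to vehicle. It should be stated that the compound was present during the assay and that basal adhesion was unchanged. Total adhesion in stimulated wells fell by 48%, which is also correct if labelled as such.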